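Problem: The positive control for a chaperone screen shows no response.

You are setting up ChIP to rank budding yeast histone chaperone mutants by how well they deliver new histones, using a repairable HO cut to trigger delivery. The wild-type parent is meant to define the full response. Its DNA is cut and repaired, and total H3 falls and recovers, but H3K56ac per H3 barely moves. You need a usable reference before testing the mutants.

Likely cause: Sirtuins appear to remove the mark almost as it arrives, even with the checkpoint active, so normal delivery can look like none.

Remedy: Rerun the parent with and without 25 mM nicotinamide, maintaining this sirtuin inhibitor from before reassembly through sampling. Collect densely around repair product formation, because any rise will be short-lived. Plot (H3K56ac IP/input)/(H3 IP/input) separately for the break and an uncut locus. Expect a local peak only with inhibitor. This behavior has not been widely tested, so confirm that peak before ranking mutants.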